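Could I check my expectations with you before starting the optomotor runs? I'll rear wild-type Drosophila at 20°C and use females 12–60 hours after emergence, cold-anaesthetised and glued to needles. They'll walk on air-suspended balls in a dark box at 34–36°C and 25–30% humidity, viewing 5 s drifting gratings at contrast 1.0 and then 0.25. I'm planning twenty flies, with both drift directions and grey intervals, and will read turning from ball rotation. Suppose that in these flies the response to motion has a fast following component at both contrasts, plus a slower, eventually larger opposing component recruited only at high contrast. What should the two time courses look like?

I'll call turning with the grating positive and add the two components. The fast one acts first at both contrasts, while the slow one subtracts from it only at contrast 1.0 and eventually wins.

Could the window hide that? The opposing component would have to take more than about 5 s to overtake following. Its time constant isn't specified, but one developing over a second or two would fit comfortably. I also wonder about running high contrast first, since adaptation or tiring in the warm, dry box could weaken later responses. That should mainly affect amplitude, without creating an opposing response at 0.25, and interleaving contrasts would remove the ambiguity.

So at contrast 0.25, I expect turning velocity to rise within a few hundred milliseconds and stay positive throughout the grating, perhaps sagging a little. At 1.0, I expect an early positive peak, a decline through zero, and then sustained turning against the drift, provided the slow component develops within the trial. The two drift directions should give mirror images, with turning relaxing towards baseline during grey. I would plot velocity against time, because cumulative heading crosses zero later and a whole-trial mean could cancel the two phases.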